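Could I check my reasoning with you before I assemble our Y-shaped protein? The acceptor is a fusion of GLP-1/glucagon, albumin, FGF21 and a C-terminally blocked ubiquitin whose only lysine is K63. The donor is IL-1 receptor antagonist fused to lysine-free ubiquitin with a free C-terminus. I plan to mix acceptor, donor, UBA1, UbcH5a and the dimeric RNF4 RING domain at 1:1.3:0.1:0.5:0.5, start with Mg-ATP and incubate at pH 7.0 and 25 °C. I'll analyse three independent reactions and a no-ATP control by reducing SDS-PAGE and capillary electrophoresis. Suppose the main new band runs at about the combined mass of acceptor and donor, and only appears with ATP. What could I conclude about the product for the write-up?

Let's ask what the band responds to. Reducing SDS-PAGE and size-based capillary electrophoresis both report approximate mass. A new ATP-dependent species that survives reduction fits one donor covalently attached to one acceptor, but neither method tells us where it is attached.

So where else could the donor go? K63 is the only lysine in the acceptor's ubiquitin, but the acceptor also contains albumin, with nearly sixty lysines, plus those in the other domains and probably a free N-terminus. That would matter little if the enzyme selected K63. However, UbcH5a is a promiscuous E2, and the RNF4 RING activates it for transfer without directing it to that residue. For a mostly uniform product, K63 would have to outcompete all the other amines combined. UbcH5a can bind ubiquitin and modify K63, but we have no good reason to expect that degree of preference.

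Now imagine that K63 were never used. We could still get an ATP-dependent band at the combined mass, and with only 1.3 equivalents of donor, single addition could easily be the main product. Three reactions would reproduce it, and the no-ATP control would look the same.

Could the band be a modified enzyme instead? UBA1 is close in size to our expected product, but it is scarce, and adding donor would move it higher. The much smaller E2 and RING would need several additions. They may consume donor, but they are unlikely to explain the main band.

For the write-up, we can report ATP-dependent formation of an apparent 1:1 conjugate of undetermined linkage. It is probably a mixture of attachment isomers, so we cannot call it a defined K63-linked Y. To build that, we should replace UbcH5a with Ubc13 and its partner Mms2 or UBE2V2, which positions the acceptor's K63 for attack. We should then show that a K63R acceptor gives no product and confirm the diglycine remnant on K63 by peptide mass spectrometry.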